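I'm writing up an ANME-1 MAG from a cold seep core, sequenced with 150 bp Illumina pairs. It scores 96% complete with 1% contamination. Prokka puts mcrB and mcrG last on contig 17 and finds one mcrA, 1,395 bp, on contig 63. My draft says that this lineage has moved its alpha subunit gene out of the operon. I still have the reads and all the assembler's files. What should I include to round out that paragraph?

Search the unannotated DNA after mcrG on contig 17 before you keep that sentence. You may find the beginning of another mcrA there. Certain ANME-1 carry both a normal operon copy of about 1.7 kb and a lone, highly similar copy about the size of yours. Their resemblance plausibly breaks the assembly, and annotation software can pass over the resulting stub. Your quality scores would look just as good either way.

I would work in this order.

First, note the distance from each mcr gene to the ends of its contig. If contig 63 continues on both sides of mcrA, a boundary did not make that gene short.

Second, look at what surrounds it. Tyrosine integrases of the XerC/XerD type on either side are the recurring sign of the truncated copy, sometimes with COG4090 genes.

Third, cut out everything from mcrG to the end of contig 17 and compare all six translations with a full-length ANME-1 McrA. If only a few dozen bases are available, align nucleotides. Don't substitute Prokka's proteins, which contain only what it called.

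Fourth, line up any hit and your 1,395 bp gene against a complete reference. Halves of a single gene should fit together with no more than assembler overlap. Sequences that cover the same region but have different neighbors point to separate loci.

Fifth, look for reads across each junction and follow the connections in the graph. Comparable coverage and ANME-1 assignments for both contigs argue against a binning error.

If the stub and integrases are both present, write that the MAG probably has an mcrBGA operon interrupted by assembly and an additional truncated mcrA. If your gene instead runs off contig 63 and complements the stub, one split gene is still plausible. If contig 17 ends too soon to search, say that copy number is unresolved.

Support for the two-copy layout is sparse and entirely from MAGs, so PCR or long reads would strengthen your claim. The short copy's role is unknown, and it is no evidence of defective methane oxidation.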